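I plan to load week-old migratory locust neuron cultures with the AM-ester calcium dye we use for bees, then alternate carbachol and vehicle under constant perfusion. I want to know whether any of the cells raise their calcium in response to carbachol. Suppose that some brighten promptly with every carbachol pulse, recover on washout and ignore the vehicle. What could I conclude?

Best answer: Borrowing a probe raises the question of whether it ends up in the right part of the new cell, since any that doesn't makes activity look smaller. In one yeast, a nuclear address tag that serves Cas9 gives poor editing with the nuclease MAD7, possibly because too little reaches the nucleus. Locust neurons, for their part, quickly clear several AM dyes from the cytosol, so anyone measuring response sizes should begin with Cal-520 AM and verify it with an ionophore.

To mislead you, though, that loss would need a claim resting on amplitudes or on silent cells. Yours rests on responses being present. You may well lose dye, but losing it won't create reversible rises that follow carbachol and never vehicle. Go ahead, and if you see that pattern, conclude that carbachol raises calcium in at least some of these neurons.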